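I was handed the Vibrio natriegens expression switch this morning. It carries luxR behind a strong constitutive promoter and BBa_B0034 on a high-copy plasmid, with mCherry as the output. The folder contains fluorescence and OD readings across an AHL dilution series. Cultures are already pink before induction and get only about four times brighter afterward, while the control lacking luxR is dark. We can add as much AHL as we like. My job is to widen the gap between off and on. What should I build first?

I am tempted to boost mCherry translation, but that would brighten both states. The dark control implicates LuxR, probably so abundant that it activates without AHL. I will cut its translation about a hundredfold with BBa_B0033, build one weaker version too, and leave mCherry alone. Leak should drop sharply, and induced output may even rise. I expect a higher half-maximal dose, which our AHL supply can cover. I am extrapolating from BjaR in E. coli, so I will compare full dose curves against the original before choosing.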